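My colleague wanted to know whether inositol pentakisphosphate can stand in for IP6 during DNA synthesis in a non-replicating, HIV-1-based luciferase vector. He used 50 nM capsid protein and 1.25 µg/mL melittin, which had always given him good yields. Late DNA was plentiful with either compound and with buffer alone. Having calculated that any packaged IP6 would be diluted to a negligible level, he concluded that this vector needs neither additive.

That conclusion is premature. Below roughly 2.5 µg/mL melittin at his input, late DNA can form without added IP6. Leftover membrane may protect the core, which a dilution calculation cannot capture. The evidence is limited, so he should test this directly.

After confirming that the signal requires dNTPs, he should titrate melittin from 1 to 20 µg/mL with and without 40 µM IP6. He should compare the compounds at a dose where the ratio of supplemented to unsupplemented late copies plateaus high and supplemented yield remains good, probably near 10 µg/mL.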